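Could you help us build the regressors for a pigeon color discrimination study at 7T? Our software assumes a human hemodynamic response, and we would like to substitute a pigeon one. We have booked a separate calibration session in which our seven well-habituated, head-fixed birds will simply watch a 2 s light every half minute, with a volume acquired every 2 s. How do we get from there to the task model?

Change the calibration session first. Habituated pigeons with nothing to gain tend to nod off, and a poorly estimated curve would carry into every task regressor.

1. Obtain approval to withhold water overnight, restoring it after the session.
2. Make about 0.2 ml available for 1 s during each light, whatever the bird does. Under rigid pedestal fixation, drinking causes negligible head movement.
3. Monitor the jaw with a piezoelectric sensor, subtracting a nearby reference sensor. Support for using water is observational, so confirm that drinking continues, and investigate sleep or satiety if it stops.
4. Collect five runs of 30 trials. Find the entopallium with the first, then detrend and average the rest as percent change from the preceding 2 s.
5. Fit the light boxcar convolved with a difference of two gamma densities. Start at shapes 7.7 and 11.5, rates 1.74 and 0.74 per second, and undershoot weight 0.25, bounding the undershoot with pilot data.
6. Convolve your task events with the fitted kernel.

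Expect a peak near 5 s. Staying in primary visual tissue limits reward contributions, although regression cannot separate coincident light and water.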